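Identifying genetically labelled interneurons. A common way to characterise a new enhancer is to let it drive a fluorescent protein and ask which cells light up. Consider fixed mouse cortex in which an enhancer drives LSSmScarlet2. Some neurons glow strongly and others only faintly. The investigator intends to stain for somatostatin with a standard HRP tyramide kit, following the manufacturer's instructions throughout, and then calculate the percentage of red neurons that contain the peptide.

The kit's opening step can destroy the signal that defines this population. Endogenous peroxidase is normally blocked with 0.3–3% hydrogen peroxide, and even the bottom of that range can fully quench LSSmScarlet2 within 15 minutes at room temperature. Resistance to acid or guanidinium is no guide to peroxide tolerance.

The staining should therefore be built without this block. The simplest design detects somatostatin with a secondary carrying a far-red fluorophore. Where amplification is indispensable, the block is omitted, and a section given tyramide without HRP conjugate shows whether background matters. Development is kept short, since the reaction buffer contains a little peroxide and a harmless dose has not been established. Should blocking prove necessary, the neurons must be identified from registered images taken beforehand, or with a validated reporter antibody from a second host species.

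Any design relying on native fluorescence is first verified by imaging identical fields at fixed settings before and after processing, alongside a buffer-only section. Retention is final intensity divided by initial intensity, both background-subtracted. The faint neurons must also remain detectable.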